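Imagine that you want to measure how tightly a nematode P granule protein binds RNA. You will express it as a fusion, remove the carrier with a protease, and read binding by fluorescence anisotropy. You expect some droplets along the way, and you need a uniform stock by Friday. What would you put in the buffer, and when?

Most of you would say salt or glycerol, on Friday. That can fail. Yeast Edc3 and Pat1 condensates resist both, although untested doses might differ. Arginine dissolves them, and more easily after an hour than after a day.

We can't assume a worm protein does the same, so run a pilot. Give fresh condensates buffer, salt, glycerol or rising arginine, with pH and protein concentration matched. Spin, then check supernatant protein and RNA binding against never-condensed protein in those additives. Choose salt or glycerol if active protein returns. If it takes arginine, use the smallest sufficient amount, early.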